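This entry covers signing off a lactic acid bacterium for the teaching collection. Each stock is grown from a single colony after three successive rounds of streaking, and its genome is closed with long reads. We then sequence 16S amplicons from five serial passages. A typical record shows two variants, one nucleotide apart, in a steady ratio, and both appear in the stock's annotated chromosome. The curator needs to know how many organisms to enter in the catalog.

Enter one organism. In a mixed community, a steady ratio cannot justify combining variants, because separate species may keep pace with each other, and the sequences must be traced to reference genomes. This stock is a purified clone whose own chromosome contains both sequences, so their origin is already known and the routine sign-off applies.

1. Inspect the extraction blank and the positive control. Reagent contamination or a failed run would make the passage records unreliable.
2. Add the reads from the two variants together under the stock's identifier. They are copies of one gene in the same cells, and separate entries would invent an organism.
3. Scan every passage for other variants above the run's background. Contaminants can enter during transfer, so restreak if a new sequence appears.
4. Examine the final plate for uniform colonies. This can reveal yeasts and molds that bacterial primers miss.
5. File both sequences with the catalog entry and freeze the stock. Later users will then recognize the second variant as normal for this strain.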